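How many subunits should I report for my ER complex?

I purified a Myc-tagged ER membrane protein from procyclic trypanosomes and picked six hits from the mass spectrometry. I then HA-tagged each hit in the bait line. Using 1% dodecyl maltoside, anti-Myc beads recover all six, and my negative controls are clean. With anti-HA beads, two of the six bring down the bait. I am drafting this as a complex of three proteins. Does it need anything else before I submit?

Keep the other four in play. Real subunits can co-precipitate in just one direction, so your cutoff could be throwing away most of the complex. Hidden tags are one possible reason, though that is unproven.

Let native PAGE lead. Solubilize crude membranes gently enough to get a sharp bait band, without which this approach won't work, and probe for Myc and HA. Include untagged cells for both antibodies. In procyclics, anti-HA can light up a band around 700 kDa by itself, making every hit look like a member.

Accept any hit that repeatedly runs with the bait, since you already have specific recovery one way. If one is missing, dilute your detergent in steps to below about 0.08%, blotting for both proteins. Your 1% could strip a subunit while leaving a sharp bait band. Only if the hit stays absent should you tag its other end or call it merely associated.

Results differ among labs, so test borderline calls yourself. Knock down the bait and see whether the candidate's native band disappears, with a denaturing blot alongside.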